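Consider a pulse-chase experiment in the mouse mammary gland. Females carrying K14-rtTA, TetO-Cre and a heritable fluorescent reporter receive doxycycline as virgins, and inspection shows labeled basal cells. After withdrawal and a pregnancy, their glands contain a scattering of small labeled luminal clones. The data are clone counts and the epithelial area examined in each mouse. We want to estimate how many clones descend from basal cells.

A labeled clone arises whenever Cre acts in a founding cell, whatever the time or cause. Three routes can therefore produce luminal clones. Basal cells marked during the pulse may convert, giving density B. Rare luminal cells may be marked during the pulse, giving P. Finally, this driver can act in luminal cells during pregnancy without doxycycline, giving L.

For sparse clones, the mean density in induced mice is approximately

I = B + P + L.

Reading I as B assumes the other terms vanish. Virgin glands cannot measure L, because pregnancy has not yet occurred. Never-induced mice of identical genotype, stage and parity can, since their mean density is N = L. Hence

I − N = B + P.

Calculate clones per epithelial area for each mouse and subtract the group means. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n its number of mice.

Without a clear excess, there is no evidence of basal origin, and any excess still includes P. L is poorly characterized and must be measured locally. Until then, it is the likeliest explanation for the clones.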